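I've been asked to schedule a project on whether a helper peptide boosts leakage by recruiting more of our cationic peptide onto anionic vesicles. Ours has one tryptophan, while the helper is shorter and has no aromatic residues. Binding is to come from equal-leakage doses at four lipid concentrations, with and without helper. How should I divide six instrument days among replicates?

Before counting replicates, I notice that activity would serve both as the thing to explain and as the evidence for its explanation. An estimate of binding drawn from an outcome may carry the influence of any later step, and repetition only makes that mixture more precise.

If the helper changes defect formation, I could mistake that for recruitment. Even for a lone peptide, well-fitted leakage lines can put the partition coefficient severalfold above the tryptophan figure, possibly because of those later steps. With just one system behind that observation, I can't assume the discrepancy cancels between my two arms.

Leakage will give apparent coefficients, so three days go to it and three to measuring free peptide, pairing them on three lipid preparations. The dye-free samples must match the incubations, and may need an hour to equilibrate. I'll excite at 280 nm, subtract blanks, and separate each spectrum into two log-normal bands, with the free band's position and width fixed from a buffer standard. The amplitude ratio to that standard gives free peptide, and subtraction gives bound. I'll check mixtures for aggregation by dynamic light scattering. Because partitioning can go up and then down with either peptide or lipid, each spectral day must span both ranges, with and without helper.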